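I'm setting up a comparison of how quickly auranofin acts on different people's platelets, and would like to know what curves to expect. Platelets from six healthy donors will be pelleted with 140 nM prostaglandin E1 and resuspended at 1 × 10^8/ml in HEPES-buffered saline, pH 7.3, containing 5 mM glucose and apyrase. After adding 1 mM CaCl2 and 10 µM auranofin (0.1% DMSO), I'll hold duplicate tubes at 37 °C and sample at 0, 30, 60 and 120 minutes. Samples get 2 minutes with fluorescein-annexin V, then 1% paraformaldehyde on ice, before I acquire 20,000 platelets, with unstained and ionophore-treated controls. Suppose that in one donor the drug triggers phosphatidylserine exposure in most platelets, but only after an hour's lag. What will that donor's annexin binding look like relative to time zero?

If these curves misled me while the unstained and ionophore controls looked fine, I would look first at the incubation. Neither control tells me what two hours at 37 °C does to washed platelets, so a late rise could be deterioration credited to auranofin. To imitate this donor's response, though, incubation alone would have to turn most platelets positive. With glucose for fuel, prostaglandin E1 during pelleting and apyrase removing released ADP, I'd roughly expect a few percent, perhaps ten. That could blur a weak response, but hardly this one. A 0.1% DMSO tube sampled alongside would measure it.

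Could I instead miss a real response? Annexin binding needs calcium and could be lost on dilution into fixative, but 1 mM supports binding to strongly exposing platelets, and a serious loss would also show in the ionophore control. Dying platelets also change their scatter and shed vesicles, so a tight resting gate could exclude them. Ionophore produces similar changes, however, so a gate that includes both resting and ionophore-treated platelets should retain them. Neither concern is likely to hide a majority response.

I therefore expect this donor's annexin binding to stay near the time-zero level at 30 minutes, remain there or be just starting to rise at 60, and be strongly increased at 120. Most platelets should then form a distinct bright population, moving toward the ionophore control, with a smaller negative population remaining. I'd plot the percentage positive, since fold change from a tiny baseline is unstable. The curve will be flat and then rise, although these samples will only place the rise between 60 and 120 minutes. A 90-minute sample would help rank donors with similar lags.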